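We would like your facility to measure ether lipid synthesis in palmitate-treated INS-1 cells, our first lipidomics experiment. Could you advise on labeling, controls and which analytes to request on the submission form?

We suggest labeling with deuterated or carbon-13 hexadecanol and measuring its incorporation by LC-MS/MS. This fatty alcohol directly supplies the ether-linked chain, whereas labeled palmitate also enters ordinary acyl chains and is harder to interpret.

1. Start with a small pilot. Try 10 µM tracer for the final 2, 6 and 16 hours of a 16-hour treatment, in duplicate. Check the tracer with us before ordering, as it should add at least four mass units and carry no deuterium on the first two carbons.
2. Use your established palmitate dose, or start at 0.2 to 0.4 mM on fatty acid-free BSA. Keep glucose and serum constant, and check viability because INS-1 cells are sensitive to palmitate.
3. Include matched BSA and vehicle controls, both treatments without tracer for background subtraction, and a cell-free blank. An oleate group is useful for testing whether the effect is specific to palmitate.
4. Request labeled and unlabeled alkyl and plasmalogen species, listed as PE O, PE P, PC O and PC P. Prioritize those with a 16:0 ether chain paired with 16:0, 18:1, 20:4 or 22:6. Add diacyl PE and PC for context, triglycerides and ceramides to confirm the palmitate response, and alkyldiacylglycerols to catch label entering storage.
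5. Ask for both labeled amount per protein and fraction labeled, corrected for natural isotopes, with PE and PC reported separately. Palmitate can lower ether PC labeling while barely affecting ether PE, so PC alone or a total could wrongly suggest pathway inhibition. Start with an abundant PE plasmalogen as your main readout, but check both classes in the pilot, as INS-1 cells may differ. State the exact tracer and labeling times on the form.
6. Collect one to two million cells per sample. Wash once with cold BSA in PBS and twice with PBS, reserve some for protein measurement, and snap-freeze the pellets. Store at −80 °C and send on dry ice.

For the main study, use four to six independent cultures at a time when incorporation is still linear.

Cells convert palmitate into unlabeled hexadecanol, so lower labeling in both classes could reflect tracer dilution. Adding a 20 µM tracer condition to the pilot helps test this. If the gap shrinks, follow up with carbon-13 palmitate to measure its contribution to the ether chain. If mainly ether PC falls while palmitoyl diacyl PC rises, suspect a shift in PC composition.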